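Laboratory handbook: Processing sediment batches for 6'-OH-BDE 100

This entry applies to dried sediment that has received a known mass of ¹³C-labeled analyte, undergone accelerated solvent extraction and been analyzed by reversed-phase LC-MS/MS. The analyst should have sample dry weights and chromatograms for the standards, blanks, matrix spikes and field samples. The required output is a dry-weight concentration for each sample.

1. Compare an extracted spike with a solvent standard to find the peak just ahead of the parent. Native and labeled analyte both form this unidentified OH-pentaBDE, and extraction increases the conversion.
2. Position a window over both peaks using each injection's labeled trace, because matrix moves retention times.
3. Require labeled coelution and the confirmation transition for each native peak, because other isomers share these transitions. Look for the product even without a parent, and flag such detections.
4. **Add parent and product areas within each channel, then divide the native sum by the labeled sum to obtain R.** Include standards and blanks. Parent-only integration lowers apparent recovery and risks false negatives.
5. Regress the standards' R on their native/labeled concentration ratio to obtain slope a and intercept b. Report [(R − b)/a] × ng of label/g of dry sediment.
6. Compare product shares between channels. Disagreement suggests unequal conversion, an impure standard or a coeluting isomer.
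7. Report label and native spike recoveries from summed areas. Similar parent and product response is unproven, and results may remain low by almost half.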